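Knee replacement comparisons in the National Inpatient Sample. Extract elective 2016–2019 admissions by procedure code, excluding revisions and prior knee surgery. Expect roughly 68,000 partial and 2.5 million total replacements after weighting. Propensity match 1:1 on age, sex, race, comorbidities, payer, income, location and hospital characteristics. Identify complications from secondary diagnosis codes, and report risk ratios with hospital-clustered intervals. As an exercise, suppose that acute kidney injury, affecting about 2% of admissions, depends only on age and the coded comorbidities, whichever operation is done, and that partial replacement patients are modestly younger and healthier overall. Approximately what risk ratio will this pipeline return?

The crude comparison will favour partial replacement, because those patients are younger and healthier. That advantage would survive matching only if the matched groups still differed appreciably in age or coded comorbidities. The sample covers about 20% of discharges, so the weighted totals represent roughly 13,600 partial and 500,000 total replacement records. With about 37 candidates per partial replacement and only modest differences between the populations, close matches should be plentiful. Routine standardised differences should show little remaining imbalance.

By assumption, the variables that determine kidney injury are all recorded and included in the match, so non-random assignment leaves no hidden cause to bias the comparison. Both matched groups will have about the same risk, probably a little below 2%, because both resemble the healthier partial replacement population.

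That gives roughly 200 to 270 events per group, and a rough 95% interval extending about 20% either side of the estimate, perhaps slightly wider with hospital clustering. The pipeline will return a risk ratio of approximately 1.0.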